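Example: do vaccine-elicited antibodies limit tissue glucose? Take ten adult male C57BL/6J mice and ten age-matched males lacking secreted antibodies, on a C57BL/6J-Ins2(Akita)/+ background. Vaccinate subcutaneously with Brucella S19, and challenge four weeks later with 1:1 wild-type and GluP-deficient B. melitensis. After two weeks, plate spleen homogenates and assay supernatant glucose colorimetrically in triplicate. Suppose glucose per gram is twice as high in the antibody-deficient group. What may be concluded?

To attribute the difference to antibodies, we need the two groups to be otherwise alike in how they handle glucose. Here they are not. The antibody-deficient mice also carry Ins2(Akita), a dominant mutation that causes proinsulin to misfold and damages pancreatic beta cells. Heterozygous males become diabetic at around a month of age. As adults, their blood glucose is commonly about 25 to 30 mM, against roughly 8 to 10 mM in ordinary C57BL/6J males.

Is that enough to explain the result? A spleen homogenate includes blood and interstitial fluid, and the glucose in both follows the plasma concentration. A roughly threefold difference in blood glucose could readily produce a twofold difference per gram of spleen, in the direction observed, without any vaccination or infection. Matching ages and assaying in triplicate do nothing to separate the causes, because every mouse lacking antibodies is also diabetic.

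The colony counts cannot settle the matter either. If wild-type bacteria outcompete the GluP-deficient strain more strongly in these mice, that would be consistent with greater access to glucose, but diabetes could supply that glucose. Diabetes can also alter phagocyte function, which complicates any comparison of total bacterial burden.

The comparison should be repeated with antibody-deficient mice and antibody-sufficient littermates that do not carry Akita, with blood glucose measured alongside spleen glucose. Unvaccinated groups of both genotypes would show whether any difference depends on vaccination, and transferring immune or naive serum into deficient mice would test the role of the antibodies directly.

We may conclude only that spleen glucose is higher in the diabetic, antibody-deficient line. Its diabetes could account for the whole difference, so the experiment does not show that vaccine-elicited antibodies limit tissue glucose.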